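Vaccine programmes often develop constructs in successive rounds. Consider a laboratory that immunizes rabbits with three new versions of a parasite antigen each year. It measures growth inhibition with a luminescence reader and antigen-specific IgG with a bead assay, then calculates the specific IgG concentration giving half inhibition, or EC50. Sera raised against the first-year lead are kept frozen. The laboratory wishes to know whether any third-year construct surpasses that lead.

Antibody potency is partly a property of the cohort that produced it. Even per microgram of specific IgG, it can shift two- to threefold between sets of rabbits receiving an identical vaccine. A frozen standard carries its own cohort's potency into every later assay, so normalizing to it could flatter or penalize a whole round of constructs. This effect is documented only thinly, and its size for other antigens must be checked locally.

Each round should therefore include the lead as a newly immunized arm. Allocate a single batch of animals at random to the constructs, the lead's original regimen and negative controls. House and dose them concurrently, and bleed at equal intervals after the last dose. Quantify specific IgG together, balance groups across plates, and fit a four-parameter logistic curve for each animal. Subtract the concurrent lead's mean log EC50 from each construct's, then exponentiate the difference and its confidence limits.

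Frozen sera remain useful as an unpooled bridging group. Agreement with their historical values argues against assay drift, and a remaining gap from the newly immunized lead arm then points to cohort or lot.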